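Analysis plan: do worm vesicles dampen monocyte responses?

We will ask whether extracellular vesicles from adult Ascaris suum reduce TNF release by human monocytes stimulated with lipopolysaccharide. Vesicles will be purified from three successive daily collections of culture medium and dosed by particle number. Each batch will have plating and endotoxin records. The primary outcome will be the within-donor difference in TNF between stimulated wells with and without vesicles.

Attributing that difference to vesicles first requires knowing each collection's mycoplasma status. Plating and endotoxin records leave it unknown, and purification carries mycoplasma along with vesicles. Their effect on doses and cytokine readings in this system has not been established, so we cannot adjust for it afterwards.

Every daily collection will receive a controlled mycoplasma luminescence assay before pooling. Worms will be washed and cultured with ciprofloxacin, penicillin, streptomycin and amphotericin B. Ciprofloxacin is necessary for mycoplasma-free harvests from this species, though reports mention this only in passing. Positive collections will be withheld, confirmed by PCR and replaced with tested material from fresh worms given the complete treatment.

Negative batches still require controls. Some endotoxin remains, so we will measure it in the final vesicles. High doses of these preparations also induce TNF on their own, and it is unknown whether vesicles or contaminants cause this. Each donor's plate will therefore include vesicles alone, vesicle-depleted fractions and processed worm-free medium.

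The primary comparison will use only batches whose every collection passed both plating and mycoplasma testing.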